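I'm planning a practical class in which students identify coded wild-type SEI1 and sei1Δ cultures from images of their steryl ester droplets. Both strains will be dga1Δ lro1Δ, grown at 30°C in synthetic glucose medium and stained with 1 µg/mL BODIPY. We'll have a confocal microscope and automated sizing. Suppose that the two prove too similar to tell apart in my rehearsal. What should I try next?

Look at how much work the cells are doing before you adjust the microscope. You are trying to distinguish strains by a function that they hardly exercise, and differences in capacity tend to surface only as the limit is approached. Trichoderma researchers meet this when sorting for better enzyme secretion: improved variants can blend in as germlings but emerge from older, induced mycelium, probably because secretion has by then become a burden.

Your 30°C cultures are like those germlings. Without triacylglycerol they have a few small droplets, or none, and seipin's absence makes little difference. The class could leave believing that seipin hardly matters for steryl esters.

Grow them at 37°C instead, which increases steryl ester content and droplet number, though that may not wholly explain why it helps. Inoculate inositol-free medium with 2% glucose at OD600 0.1 and shake at 200 rpm for 24 hours. A week of ageing is unnecessary. Confirm that both strains are viable and stationary. About two-thirds of parental cells should now hold three or more droplets, while the mutant accumulates tiny and supersized ones. Have students plot histograms of diameter, because those extremes can cancel in an average.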